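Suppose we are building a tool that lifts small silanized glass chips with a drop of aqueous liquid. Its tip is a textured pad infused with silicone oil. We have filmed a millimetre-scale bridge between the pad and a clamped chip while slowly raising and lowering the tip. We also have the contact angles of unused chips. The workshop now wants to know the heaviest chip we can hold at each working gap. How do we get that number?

The load depends on the angle and radius at the chip, so we must get those right first. You might use the receding angle of an unused chip. Or you might notice that oil can cloak the bridge, and declare the chip lubricated. Either choice can mislead you. The pad's texture retains a film, but oil may only partly wet plain glass, leaving a ridge that pins.

Picture the result. The pad end slides at almost constant angle, so the chip end barely needs to move. Its angle keeps falling as we stretch and climbs as we compress. Expect roughly double the dry range, with no receding plateau to put in your formula.

First, extract angle and radius separately at both ends, in both directions. Keep the pad on top, because that orientation can increase force hysteresis.

Second, cycle a sessile drop's volume on a chip before and after oil reaches it. Widening indicates ridge pinning. Estimate the oil's own angle too, and confirm transfer with dye.

Third, measure the cloaked tension γ by pendant drop. It may be about a quarter below the bare value.

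Fourth, if you simulate, include small ridges at both plates. Solve γ cos θ = γog cos θog − γod cos θod for θod at each height. Here θ is the measured apparent angle, og means oil–gas, od means oil–drop, and oil angles are measured through the oil. Setting both to zero would assume complete lubrication.

Finally, calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the chip's contact radius and the signed principal curvature radii there. Negative force is attraction, and its magnitude divided by gravitational acceleration gives the mass supported at that gap.

Check that against a sensor and leave a margin. The ridge is inferred from limited evidence, and a quick lift or a different coating may behave differently.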